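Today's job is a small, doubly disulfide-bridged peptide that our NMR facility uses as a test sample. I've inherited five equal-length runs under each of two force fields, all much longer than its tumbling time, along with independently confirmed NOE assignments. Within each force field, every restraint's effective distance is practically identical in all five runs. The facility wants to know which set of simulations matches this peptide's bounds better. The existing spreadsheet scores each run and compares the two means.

The thing to settle first is whether the replicates disagree about any restrained distance, since that determines whether I can keep the spreadsheet. Run-by-run scoring exaggerates violations when a contact is close in one run and distant in another. In that situation I would have to combine the runs before comparing anything with a bound.

My distances match across all five, restraint by restraint. Combining nearly identical distances just returns the same distance, so there is no inflation to remove. I'm keeping the spreadsheet.

For each run, I'll use the inverse-sixth-power average distance, subtract the upper limit, replace negative values with zero and take the mean over the full restraint list. That leaves five scores per force field, from which I'll report the difference in means and a Welch confidence interval. With so little scatter, even a trivial gap could be significant, so its size in ångströms goes first.

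The assignments have already been verified, and nobody is asking about other molecules. My answer will simply say which simulations fit this peptide more closely, and by how much.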